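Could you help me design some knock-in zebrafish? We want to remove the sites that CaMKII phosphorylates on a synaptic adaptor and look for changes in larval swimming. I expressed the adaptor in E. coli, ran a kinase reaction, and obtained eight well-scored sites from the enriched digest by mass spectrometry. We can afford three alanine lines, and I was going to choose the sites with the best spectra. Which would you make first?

Establish which sites depend on CaMKII before making any fish. Even excellent spectra can come from phosphate that a bacterial preparation yields without your enzyme. Repeat the reaction in triplicate beside three ATP-and-adaptor controls from that batch, as such signals often skip a run. Keep digestion, enrichment and MS identical, and measure controls first. Compare peak areas across all six runs, normalised to a spiked standard, and shortlist only consistent increases beyond replicate variation. Then look for those sites in larvae. Evidence on how common this background is remains mixed, so check yours.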